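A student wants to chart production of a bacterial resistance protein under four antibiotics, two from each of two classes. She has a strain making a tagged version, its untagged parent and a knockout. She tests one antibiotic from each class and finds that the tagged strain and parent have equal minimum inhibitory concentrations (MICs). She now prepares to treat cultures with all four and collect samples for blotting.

**What should she measure first, and why?** She needs side-by-side MICs for all three strains on all four antibiotics. A tag's effect can differ sharply within a class.

**Suppose one tagged MIC is eightfold below the parent's. Is the strain unusable?** It can still report induction if it remains far above the knockout on every antibiotic. It cannot represent native activity.

**Which strain should then guide doses and mutant comparisons?** The tagged strain should. Parental doses might stop its growth, and a parental control would confuse the tag's effect with a mutation's.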